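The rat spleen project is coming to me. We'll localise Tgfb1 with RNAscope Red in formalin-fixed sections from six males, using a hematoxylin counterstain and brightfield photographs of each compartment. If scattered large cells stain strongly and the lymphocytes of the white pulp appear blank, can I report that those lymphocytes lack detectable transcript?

The region I'd be calling empty is also the darkest and most crowded. Small signals are easily buried in such places, so an apparent map of where something occurs may really show where it is easy to see.

White-pulp lymphocytes are nearly all nucleus and sit tightly together. If their hematoxylin obscures sparse dots, I could wrongly dismiss a whole compartment. That happens to small cells in mouse marrow, although the evidence is qualitative, and for spleen it's only a suspicion.

Brightfield alone won't support the claim. The red chromogen is fluorescent, so before calling these cells negative I'll revisit the same fields with a TRITC/Cy3 filter, imaging a dapB section identically. Masking should appear as dots above the control threshold in cells that had looked blank. If they remain below it, and the positive-control probe works in the white pulp, I'll report "not detected".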